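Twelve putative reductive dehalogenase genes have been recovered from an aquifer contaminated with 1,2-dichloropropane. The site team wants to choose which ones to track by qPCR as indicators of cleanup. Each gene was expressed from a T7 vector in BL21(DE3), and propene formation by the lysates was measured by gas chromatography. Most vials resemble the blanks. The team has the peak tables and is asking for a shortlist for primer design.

The shortlist depends on what a blank vial means. A peak appears only when

enzyme amount × cofactor-complete fraction × catalytic rate × time > smallest detectable product amount.

An excellent catalyst therefore looks negative if too little of it acquires cobalamin and both iron-sulfur clusters. T7 expression in BL21(DE3) can leave activity that low, so these blanks cannot eliminate markers.

Raise the amount of working enzyme first. Put a known dehalogenase under trc in DH5α, a pairing that can be severalfold better without any extra transporter. Then add high-copy pRSFDuet carrying the B12 uptake genes btuCEDFB. Despite being nominally T7-driven, it can give about another doubling in this polymerase-free background. Supplement with 1 µM hydroxocobalamin, and induce anoxically overnight at 15 °C with 1 mM IPTG, iron and cysteine.

Support for generalizing this is limited. Verify it by comparing product per amount of cells between hosts with matching plasmids, including an empty-helper control.

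Rescreen all twelve in the winner and design primers for confirmed positives. Leave negatives unresolved wherever purified protein contains well below one cobalt per molecule.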